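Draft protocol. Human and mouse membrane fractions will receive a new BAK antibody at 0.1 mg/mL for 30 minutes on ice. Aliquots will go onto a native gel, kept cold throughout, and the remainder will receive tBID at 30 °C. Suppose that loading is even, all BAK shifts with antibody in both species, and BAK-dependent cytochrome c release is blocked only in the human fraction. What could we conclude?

Comments. Two versions of a target share one preparatory step, which can shortchange the version it suits less. With BAK, a slowly binding ortholog can leave the ice mostly unoccupied and be activated before the antibody catches up. Such an antibody looks inactive unless pre-incubated at assay temperature.

That explanation requires free BAK at the end of the cold step. In your supposed result, all the mouse protein is already bound, so warming has no occupancy to add. The ordinary reading stands.

1. Keep the 30 minutes on ice.
2. Compare release with each species' antibody-free control, and present the gel alongside.
3. Report that, after pre-incubation on ice, the antibody binds both orthologs but inhibits only human BAK in this assay.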